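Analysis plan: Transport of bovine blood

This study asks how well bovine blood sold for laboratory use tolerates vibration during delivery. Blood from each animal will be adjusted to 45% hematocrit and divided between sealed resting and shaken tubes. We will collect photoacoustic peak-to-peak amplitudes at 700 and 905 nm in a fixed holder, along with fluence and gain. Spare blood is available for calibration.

The primary outcome will be the fractional fall in apparent hemoglobin relative to each animal's resting tube. Sealing conserves hemoglobin, but it does not ensure a steady signal. In dense suspensions, the near-infrared estimate declines approximately in step with cell rupture, so we will not report it as hemoglobin content.

Amplitudes normalized for fluence and gain will be unmixed using P = εHb·a + εHbO2·b, with the appropriate extinction coefficients at each wavelength. We define T = a + b. The resting tube supplies T0 and spun hematocrit H0. Lysis will be calculated as 1 − T/T0, and surviving-cell hematocrit as H0·T/T0.

Support for this relationship is narrow, and our species and hematocrit require fresh calibration. Each animal's blood will therefore be blended with its clarified lysate at 0, 5, 10, 20 and 30%. The fitted curve of estimated against prepared lysis will correct all unknowns, without extrapolation. Replicates will set the detection limit, centrifugation will check hematocrit, and an independent hemoglobin assay will test for losses during clarification.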